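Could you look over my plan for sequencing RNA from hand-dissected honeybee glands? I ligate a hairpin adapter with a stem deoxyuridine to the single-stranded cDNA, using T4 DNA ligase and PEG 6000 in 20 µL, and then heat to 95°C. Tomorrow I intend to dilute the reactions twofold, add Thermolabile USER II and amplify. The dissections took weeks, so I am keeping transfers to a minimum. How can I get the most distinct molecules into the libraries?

Add a cleanup before the enzyme. In heated ligation mixture, USER II opens only about a tenth of ligated hairpins, and closed ones amplify poorly. A column costs roughly a tenth of your material, possibly more at trace input, but lets most of the remainder be cut.

Bring each cooled reaction to 50 µL with water, purify on RNA Clean & Concentrator, and elute in 16 µL water. Add 2 µL of 10× CutSmart and 2 µL USER II (1 U/µL). Incubate at 37°C for 15 minutes, then column-purify again before PCR.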